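When does a negative result reflect a subject's history? In infected cultures, a drug that stops cell compartments from acidifying can sharply lower virus yield if added during rapid replication, yet leave it normal if present all along. The cells possibly adjust, or the sudden pH shift may itself do the damage.

Mouse testing has a similar difficulty. Mutants with poor coordination may stay on a turning rod as long as healthy animals once they have had earlier sessions, perhaps because skill covers the deficit. In both cases, prior exposure can conceal what a fresh challenge would reveal.

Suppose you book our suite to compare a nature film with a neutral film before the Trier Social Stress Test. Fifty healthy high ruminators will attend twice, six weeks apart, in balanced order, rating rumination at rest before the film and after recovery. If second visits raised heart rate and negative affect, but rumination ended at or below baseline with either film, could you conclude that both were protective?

That result would come entirely from people who know the procedure, and a challenge often loses force after its first use. Your returners resemble the pretreated cultures and practised mice in pattern, whatever the mechanism. You could credit the films with an absence that would have occurred anyway.

With a second Trier test, expect reliable increases over early rest in only about 2% of high ruminators, down from roughly 40%. Heart rate, stress and negative affect cannot vouch for the induction, since they can still rise. About a third may finish reliably below rest, but a decline before the stressor could explain this and conceal a subsequent rise.

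We advise keeping the resting rating and adding one between the film and the test. Count reliable increases and decreases from both baselines at each visit. If neither shows a second-visit mean rise or increases beyond chance, base your conclusion on a prespecified first-visit comparison of the films.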